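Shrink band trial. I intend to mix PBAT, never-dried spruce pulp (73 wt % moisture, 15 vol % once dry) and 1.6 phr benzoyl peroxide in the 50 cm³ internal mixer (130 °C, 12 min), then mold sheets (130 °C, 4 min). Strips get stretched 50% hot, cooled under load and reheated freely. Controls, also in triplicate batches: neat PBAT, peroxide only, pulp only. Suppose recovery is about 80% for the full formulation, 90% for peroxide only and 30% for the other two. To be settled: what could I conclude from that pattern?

Recovery requires a network that stores the hot stretch while crystallization fixes the temporary shape. Benzoyl peroxide has a half-life of roughly a minute at 130 °C, so it can cross-link PBAT during mixing, whereas untreated chains largely relax when stretched hot.

Hydrolysis deserves consideration because the pulp brings roughly 20 to 30 g of water per batch. However, most boils off from an unsealed mixer, and minutes at 100 to 130 °C should cleave little PBAT. Scission severe enough to prevent a network would also be inconsistent with 80% recovery.

The ten-point gap is harder to assign. Stiff fibres can resist retraction or slip irreversibly, while wet pulp may lower cross-link yield by cooling the melt or consuming radicals. Either could explain ten points, but neither undermines the 50 to 60 point gain from peroxide.

The pattern would support the conclusion that peroxide treatment, most plausibly through cross-linking, produces the heat shrinkage. Pulp alone adds no recovery, and the composite retains most of the effect at a modest cost. It would not demonstrate grafting to the fibres. Gel content, corrected for insoluble pulp, would help show whether that cost reflects a sparser network.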